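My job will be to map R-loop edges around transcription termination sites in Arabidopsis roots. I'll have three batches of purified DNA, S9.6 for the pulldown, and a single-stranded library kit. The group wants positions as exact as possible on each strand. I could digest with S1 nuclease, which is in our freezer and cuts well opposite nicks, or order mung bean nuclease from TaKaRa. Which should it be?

Both are sold for destroying single strands, but my data will come from whatever the digest leaves behind. Clearing material from around an object reveals its shape only if the object withstands the clearing. So being the keener cutter is no recommendation until I know what else gets cut.

I need the RNA–DNA hybrid to last, both because the antibody holds on to it and because its ends are my coordinates. I couldn't work out from a catalogue which enzyme respects it. It is simply known that, unit for unit, S1 enriches established peaks less well and misplaces boundaries. Attack on the hybrid would explain that, but hasn't been shown. I could end up reporting a spacing between R-loop and termination site that the enzyme had created.

Could I keep the S1 digest brief? It misplaces a known junction even in ten minutes, and there is no established offset to subtract. Other conditions might work, but I'd have to develop them myself.

I'll order the mung bean nuclease, which takes off the displaced strand, cuts where hybrid meets duplex, and leaves hybrids recoverable after a whole night. Each batch gets 5 U in 100 µl overnight at 37 °C, followed by phenol-chloroform, sonication to about 250 bp and the pulldown. I'll call edges where read starts pile up.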